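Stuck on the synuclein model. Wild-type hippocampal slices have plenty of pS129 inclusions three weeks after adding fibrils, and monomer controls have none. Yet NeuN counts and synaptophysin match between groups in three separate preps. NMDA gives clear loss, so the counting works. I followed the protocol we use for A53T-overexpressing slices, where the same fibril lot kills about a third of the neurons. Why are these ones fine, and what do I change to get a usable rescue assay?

Most likely three weeks is too early for wild-type tissue. Your seeding works, but endogenous synuclein builds pathology more slowly than overexpressed A53T, so inclusions can precede death by weeks. Regional loss could also be hidden in whole-slice counts, so first rescore your images by subfield.

Next, run a pilot sampled at three, five, seven and nine weeks, using your current dose and two to three times that, with matched monomer controls. Check that sonication gives fragments around 50 nm. Neurofilament light in saved medium can help locate the onset. Choose a point with roughly 30% loss and healthy controls.

If loss stays small, add AAV synuclein with a control vector, or use the A53T slices for rescue. For drugs targeting seeding or clearance, wild-type pS129 burden is already usable, though it won't demonstrate neuroprotection.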